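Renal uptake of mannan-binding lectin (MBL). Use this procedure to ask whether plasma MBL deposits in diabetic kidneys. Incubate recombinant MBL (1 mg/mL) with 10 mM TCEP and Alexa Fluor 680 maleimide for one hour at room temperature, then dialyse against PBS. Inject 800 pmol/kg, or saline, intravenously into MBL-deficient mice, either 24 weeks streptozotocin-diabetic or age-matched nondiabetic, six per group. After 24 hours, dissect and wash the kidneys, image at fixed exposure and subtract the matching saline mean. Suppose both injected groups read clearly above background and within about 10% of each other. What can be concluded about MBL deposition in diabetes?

Let's follow the protein through the labelling. MBL chains form trimeric subunits, which N-terminal disulfides link into larger oligomers. Each lectin domain binds sugar weakly, so firm attachment to tissue depends on many domains binding together. Those domains also contain disulfides that stabilise their fold.

Could labelling spoil this? A few dyes on lysines might be tolerated, but we are using 10 mM TCEP for an hour, hundreds of times the concentration of MBL chains, and directing the dye at cysteines. We should expect extensive reduction of the links between subunits. Any cysteine capped by maleimide cannot rejoin its partner, and dialysis is unlikely to reassemble the rest correctly. TCEP also consumes some maleimide, but whichever molecules do carry dye have been modified at these structural residues. To mislead us, most of the fluorescent material would need to lose avidity, and here that is likely.

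Why would the kidneys still glow? Separated chains and breakdown products can be filtered and taken up by proximal tubules, where dye can linger. That requires no sugar recognition and could give similar signals in both groups. Saline subtraction removes autofluorescence but leaves this uptake, and whole-kidney imaging cannot separate it from glomerular deposition.

So we can conclude only that the kidneys retained similar amounts of fluorescence. The tracer was probably no longer functional oligomeric MBL, and the result does not argue against increased deposition in diabetes. We should label lightly with an NHS ester without reductant, then confirm oligomer size by nonreducing gel and size exclusion, and calcium-dependent mannan binding against untreated MBL. Alternatively, we can inject unlabelled MBL and detect it by immunostaining. Either way, we should perfuse the kidneys and compare glomerular and tubular signal in sections.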